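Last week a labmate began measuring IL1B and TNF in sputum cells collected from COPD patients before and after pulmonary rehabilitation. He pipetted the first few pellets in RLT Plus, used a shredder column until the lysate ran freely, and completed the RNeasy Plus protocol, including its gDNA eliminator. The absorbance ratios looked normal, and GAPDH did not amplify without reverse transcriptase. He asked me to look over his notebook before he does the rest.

Neither of his checks excludes bacterial DNA, which absorbs like RNA and contains no human GAPDH. Shredding thins the lysate but probably leaves bacteria whole, so the eliminator misses their DNA and he overestimates his RNA. He should vortex each million cells in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin for 1 minute at 12,000 × g, and load the supernatant onto the eliminator. This avoids damaging rounds of DNase. Since the evidence is slim, he should compare split samples by universal bacterial PCR without reverse transcription.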